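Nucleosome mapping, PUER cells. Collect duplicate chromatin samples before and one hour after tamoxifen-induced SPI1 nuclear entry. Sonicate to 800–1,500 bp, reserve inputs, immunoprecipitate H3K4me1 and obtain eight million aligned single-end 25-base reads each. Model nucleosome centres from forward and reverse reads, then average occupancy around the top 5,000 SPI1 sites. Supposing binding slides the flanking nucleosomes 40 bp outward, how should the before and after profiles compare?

Let's draw what the model expects. It was built for fragments about one nucleosome long, ideally from MNase digestion. Forward reads pile up at one edge, reverse reads pile up roughly 150 bp away at the other, and we put the centre between them. Sonicated chromatin can also work if the fragments are short enough that their ends lie near the nucleosome the antibody captured.

Now we draw our fragments. At 800–1,500 bp, each carries roughly four to eight nucleosomes, and H3K4me1 on any one of them pulls down the whole piece. We read 25 bases from one end, without knowing the fragment's length or where the marked nucleosome sat. Each nucleosome's signal is therefore spread over many hundreds of bases and overlaps that of several neighbours. The model may still return centres, but it will be pairing forward and reverse clusters that need not bracket a real nucleosome.

Could averaging 5,000 sites rescue us? It reduces counting noise, but leaves the blur, which is several times the nucleosome spacing and far larger than 40 bp. The two flanks also move in opposite directions, so their overlapping signals give almost no net displacement. Preferential breakage in linkers or exposed DNA might leave a faint ripple, but it would have to dominate the read pattern to yield dependable centres. It could also change simply because SPI1 opens the site, which we might see in the inputs.

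So we expect broad, similarly shaped profiles before and after, without resolved flanking peaks moving 40 bp outward, even though the sliding is real. Overall enrichment or the central dip might change, but neither would measure the shift. To see it, we should digest with MNase to mononucleosomes before the H3K4me1 immunoprecipitation and preferably sequence paired ends, then compare fragment midpoints around the same sites.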